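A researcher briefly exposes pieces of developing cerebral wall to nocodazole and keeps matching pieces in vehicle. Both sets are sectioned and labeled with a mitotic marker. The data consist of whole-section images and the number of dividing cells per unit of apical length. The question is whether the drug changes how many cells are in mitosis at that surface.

Comparing densities directly assumes that the surface keeps its length, yet nocodazole can thin the wall and stretch it about 1.2–1.3-fold. Density is number divided by length, so stretching by s divides density by s, an apparent loss of around 20%. Multiplication undoes this:

**Corrected density = s × treated density**

Here s is treated apical length divided by control length, traced between matching anatomical landmarks. Read only the remaining difference as a possible effect on migration or mitosis. Experience varies across laboratories, so measure s in your own preparation.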